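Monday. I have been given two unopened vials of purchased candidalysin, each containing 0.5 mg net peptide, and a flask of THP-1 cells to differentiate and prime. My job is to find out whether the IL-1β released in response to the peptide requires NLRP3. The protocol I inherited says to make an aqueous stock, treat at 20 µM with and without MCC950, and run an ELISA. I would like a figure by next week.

The solvent matters most. In water, candidalysin can be largely a microparticle suspension, looking roughly tenfold less potent. Swallowed particles can also trigger NLRP3, so I could get convincing inhibition for the wrong reason.

Vial one therefore gets 151 µL of neat DMSO, straight onto the powder, for 1 mM. I'll prepare 100× dilutions in DMSO, take them 1:50 into serum-free medium, and mix 50 µL with the 50 µL in each well. That means checking that my cells tolerate 1% DMSO and matching every control.

I'll read IL-1β and LDH at three hours across 0.1–10 µM. My working dose should sit on the upslope, probably at 1 µM or below, since heavy killing may depress IL-1β.

Published experience is mixed and the evidence narrow, so vial two gets water for comparison. I'll look for particles in both at 200×, then pretreat cells for an hour with 2 µM MCC950, including nigericin wells. If only the particle-laden preparation is inhibited, I'll suspect an artefact. I'll also blot for mature 17-kDa IL-1β.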